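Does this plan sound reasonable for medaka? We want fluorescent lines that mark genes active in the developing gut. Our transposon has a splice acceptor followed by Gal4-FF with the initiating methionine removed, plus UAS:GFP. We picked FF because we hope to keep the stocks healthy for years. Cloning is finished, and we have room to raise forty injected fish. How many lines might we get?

Build a Gal4-VP16 version and compare the two in embryos before filling those tanks. With your present construct, you could get no lines at all.

Your Gal4 is made only as a fusion, at whatever level the trapped gene supplies. Under those conditions the attenuated FF form probably falls below detection. Overexpressed Gal4-VP16 is toxic, but overt harm has not been evident in zebrafish fusion traps, even bright ones.

Inject each plasmid at about 25 pg, with and without 25 pg of transposase mRNA, and image matched stages with identical settings. Embryos without transposase should be dark. With it, nearly all should have fluorescent cells, and 20–30% should be bright or broadly labeled. Raise that brightest group. If FF is dimmer, use VP16, and do not count on extra founders to compensate.

In zebrafish, budget roughly seven selected VP16 founders per line, across all tissues. This advice rests on one zebrafish backbone, so check dose, embryo health, and yield in medaka, and revise your estimate after the first crosses.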